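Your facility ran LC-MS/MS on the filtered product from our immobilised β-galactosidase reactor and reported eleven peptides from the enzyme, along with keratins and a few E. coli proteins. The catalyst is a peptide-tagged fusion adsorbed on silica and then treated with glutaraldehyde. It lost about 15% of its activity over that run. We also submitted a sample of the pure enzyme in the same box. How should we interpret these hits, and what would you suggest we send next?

Most likely a little enzyme is reaching your product, although contamination from the pure sample needs excluding. Eleven peptides is a confident identification, but it doesn't tell us the amount or explain the 15% loss, which could largely be inactivation. Keratins are routine handling background, and the E. coli proteins probably came with the enzyme if you expressed it there.

There are three plausible sources, likeliest first:

- Enzyme is leaching. Glutaraldehyde links protein to protein but doesn't bond it to bare silica, and subunits that escaped crosslinking can dissociate. Check your recipe, since a short, cold treatment can need as much as 10% to hold the enzyme. Yours may tolerate less, so compare 0.5% to 10% and choose the lowest that preserves activity and stops release into 1 M betaine, pH 6. Include uncrosslinked catalyst to confirm that betaine elutes your tag, which can withstand ordinary washes. You can also try a high-salt wash before use and longer crosslinking, with amino or epoxy supports for covalent attachment as the fallback.
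- The pure enzyme carried over during preparation or on the LC column. Sharing a box matters little unless a tube leaked. Ask us for the injection order and preceding blank, since a product run straight after the pure enzyme would make this the leading suspect.
- Enzyme-coated silica fines are passing the filter. Remove fines before packing, reduce agitation or filter more finely.

The quickest check is in your own lab. Spin some product at about 20,000 g for 30 minutes, then assay the supernatant and resuspended pellet with ONPG against diluted free enzyme. Exchange the supernatant into assay buffer first, because the sugars inhibit the reaction. Supernatant activity indicates leaching, while pellet activity indicates fines or aggregates. A negative result won't exclude inactive protein.

Next, please send fresh product from early and late in a run, the same product after spinning, unused feed, and feed passed through enzyme-free silica and the same filter. Use low-binding tubes, leave out the pure enzyme, and include the fusion sequence and process volumes. Request blanks between injections and quantification against a standard run last.

You can then compare total escaped enzyme with the amount loaded. If it is far below 15%, the activity loss is mainly inactivation or fouling.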